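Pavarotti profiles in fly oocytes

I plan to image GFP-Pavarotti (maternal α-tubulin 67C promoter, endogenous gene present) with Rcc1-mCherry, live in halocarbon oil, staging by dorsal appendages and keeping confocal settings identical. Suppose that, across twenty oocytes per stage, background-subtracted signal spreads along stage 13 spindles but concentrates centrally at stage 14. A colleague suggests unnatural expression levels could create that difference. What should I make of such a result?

An oocyte reaching stage 13 has been accumulating GFP-Pavarotti for many hours, on top of its own Pavarotti. Excess motor could saturate central binding sites and spill along the spindle, so your colleague's concern is reasonable. However, the nurse cells have already delivered their contents, and the oocyte carries essentially the same stock into stage 14. For dosage alone to create your pattern, that stock would need to change substantially between adjacent stages, most simply by falling. Continued translation or GFP maturation would tend to increase the signal instead. Excess protein might broaden both profiles, but it is an unlikely cause of the sharpening.

The oocyte also experiences dissection and a wait under oil. A mature oocyte can activate if swollen or squeezed, and anaphase would concentrate Pavarotti centrally. Halocarbon oil avoids hypotonic swelling and lets oxygen through, so a gently handled, promptly imaged oocyte should remain arrested. Rcc1-mCherry lets you confirm that the chromosomes remain in their compact metaphase mass.

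I would read your result as a real redistribution of Pavarotti toward the spindle equator as the oocyte matures in metaphase I arrest, probably reflecting altered motor regulation or antiparallel microtubule overlap. To answer your colleague from the same images, compare the centre-to-whole-spindle signal ratio with cytoplasmic GFP brightness. I expect the stage difference to persist among equally bright oocytes, although the exact profile widths may differ from those at natural expression levels.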